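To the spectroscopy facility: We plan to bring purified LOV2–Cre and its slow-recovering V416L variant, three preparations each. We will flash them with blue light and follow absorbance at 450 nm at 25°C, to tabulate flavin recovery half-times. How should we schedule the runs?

Reply: You are altering one property of a protein whose parts serve several, so others may shift too. Replacing a bacterial kinase's tail tyrosines, for instance, prevents their phosphorylation but probably also breaks a contact between subunits.

In LOV2 fusions, recovery mutations can raise dark enzyme activity, and change deactivation far less than isolated domains suggest. Reports are mixed, so anyone timing recombination should check both. Your table, however, concerns only the flavin, which you observe directly in the fusion. Leaky Cre cannot make that measurement wrong.

Book as usual. Run V416L first to find the longest recording needed, follow each sample for at least five half-times, and fit the recoveries separately. Report the mean and spread across your three preparations.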